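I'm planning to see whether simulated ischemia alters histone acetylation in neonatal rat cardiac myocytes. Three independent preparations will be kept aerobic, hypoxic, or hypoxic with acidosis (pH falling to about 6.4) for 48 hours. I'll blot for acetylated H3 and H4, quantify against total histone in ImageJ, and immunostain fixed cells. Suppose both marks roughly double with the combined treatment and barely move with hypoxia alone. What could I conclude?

Blotting acetylated against total histone measures average acetylation in the cells harvested, while immunostaining shows which nuclei contribute. Hypoxia with acidosis kills some myocytes, but dying cells are an unlikely source of a doubling. Many detach and wash away, and failing cells run short of the acetyl-CoA needed for acetylation. If a fifth of your sample were dying, those cells would need roughly a sixfold rise, which would be obvious in your staining.

You could conclude that hypoxia with acidosis increases global H3 and H4 acetylation, whereas hypoxia alone has little effect. Acidosis is therefore required under these conditions, although showing whether it suffices would take an aerobic, acidified group.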